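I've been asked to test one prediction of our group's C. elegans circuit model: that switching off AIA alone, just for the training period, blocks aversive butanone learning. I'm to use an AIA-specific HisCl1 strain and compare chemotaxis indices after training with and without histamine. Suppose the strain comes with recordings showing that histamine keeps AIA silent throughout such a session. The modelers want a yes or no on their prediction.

What would I make of normal learning? I know that AIA-restricted HisCl1 lines can learn this task on histamine even though AIA has a part in it. If my job were to decide whether AIA contributes at all, I would want the broader gcy-28d line, and I would remove its channel from AIA to see whether learning came back.

But the prediction concerns AIA alone, during training only. Silencing additional cells would test something the modelers haven't claimed. The specific strain matches their question, and the recordings supply the verification that it needs.

So I'll run the ordinary experiment. I need four groups, covering butanone or no odor, each with or without histamine. They get 90 minutes without food, using 1 mM butanone and 10 mM histamine where appropriate. Then I'll wash them and score chemotaxis on plates without the drug. The untreated worms must learn, and histamine alone must spare attraction.

If histamine blocks learning, I'll tell the modelers yes. If learning survives, I'll tell them that acutely silencing AIA by itself does not block it.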